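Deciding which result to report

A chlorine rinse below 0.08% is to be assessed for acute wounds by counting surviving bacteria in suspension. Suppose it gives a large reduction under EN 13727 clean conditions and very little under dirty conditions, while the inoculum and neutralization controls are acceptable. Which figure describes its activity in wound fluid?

Such pairs of results arise because organic matter uses up chlorine, and the two conditions supply very different loads.

Neither figure settles the question. Clean conditions overstate killing by several log10 relative to acute exudate at the same tenfold dilution. Dirty conditions resemble exudate in protein content, yet understate killing by hypochlorite labelled <0.08%. A rinse with <0.005% each of hypochlorite and hypochlorous acid, however, really is inactive in exudate.

To resolve this, repeat the test with the bacteria suspended in sterile broth made from 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2. Let one part stand with one part of 3 g/L bovine serum albumin for two minutes at room temperature, omitting erythrocytes. Add eight parts of rinse to reach 2 g/L peptone and 0.3 g/L albumin. Count samples neutralized after 1, 5 and 15 minutes.

This approximates exudate for those two rinses against Staphylococcus aureus and Pseudomonas aeruginosa. With another product, include an equal inoculum in standard diluent with the same albumin. Clearly poorer killing in broth reveals sensitivity to the load, though not which load mirrors wounds. Make the broth figure your default for acute wounds.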